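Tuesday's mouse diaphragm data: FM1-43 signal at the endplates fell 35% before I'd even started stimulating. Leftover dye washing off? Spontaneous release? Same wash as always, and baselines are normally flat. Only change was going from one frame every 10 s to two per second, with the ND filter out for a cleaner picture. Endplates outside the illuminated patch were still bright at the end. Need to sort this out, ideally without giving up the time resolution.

This is almost certainly photobleaching. I took twenty times as many frames, each brighter without the ND filter, and only the illuminated patch faded. Washout or spontaneous release would have dimmed the other endplates too.

I can keep two frames per second if I cut the light per frame. I'll put the ND back, shutter between exposures, and close the field diaphragm around the endplate. Matching my old dose per minute means a twentieth of the old exposure, though I may not need to go that far. Binning 2 by 2 or 4 by 4, using the highest-aperture water objective and averaging over the whole endplate will recover usable signal.

To check, I'll image a fresh, unstimulated endplate for the full protocol, aiming for less than about 5% loss. If it still fades, a minute in darkness should halt the decline, confirming that light is responsible.

If that leaves things too noisy, I'll use two frames per second only around the first 10 to 20 seconds of stimulation, and one every 5 to 10 seconds elsewhere. Small residual bleaching can be divided out using matched unstimulated recordings.

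Tuesday's kinetics should stay out of the final dataset, because that much illumination of FM1-43 can also damage terminals, which no bleaching correction will fix.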